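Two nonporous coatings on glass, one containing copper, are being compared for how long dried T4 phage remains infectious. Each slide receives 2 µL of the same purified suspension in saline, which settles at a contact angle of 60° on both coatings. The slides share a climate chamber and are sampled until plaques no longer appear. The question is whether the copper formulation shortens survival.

A drop of concentration C and volume V, wetting area A, leaves density D = CV/A. Higher density prolongs detectability, so identical drops can mislead when they spread differently: D₁/D₂ = A₂/A₁.

For small drops, volume and contact angle determine A. Here both match, giving about 5 mm² on each coating, so D₁/D₂ = 1. The inocula are already equivalent.

Compare the curves as usual. Fit log titer against log time, excluding zero and allowing curvature, and report times to a common detection limit with confidence intervals.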